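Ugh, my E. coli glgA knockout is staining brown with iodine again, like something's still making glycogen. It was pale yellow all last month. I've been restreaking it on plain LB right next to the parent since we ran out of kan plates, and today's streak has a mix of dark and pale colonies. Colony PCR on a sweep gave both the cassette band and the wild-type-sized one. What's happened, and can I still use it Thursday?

Your knockout has almost certainly picked up the parent from the neighbouring streak. Mixed colonies and both PCR bands fit that, and a deletion cannot simply revert. Thursday is fine if you repurify first, but don't use the current mixture.

1. Today, streak from a freezer stock made before the trouble began. If there isn't one, streak a well-isolated pale colony, using a fresh replicate if the plate has been exposed to iodine, which kills cells.
2. Use kanamycin at 25 to 50 µg/mL if you can borrow some. Spreading about 25 µL of 50 mg/mL stock on a 25 mL LB plate and letting it soak in will do. Plain LB also works with well-separated colonies.
3. Tomorrow, PCR four to six single colonies, with parent and water controls. Keep those giving only the cassette band, and restreak them.
4. Patch the same colonies onto Kornberg agar or LB with 1% glucose, and stain the next day, with the parent on a separate plate. Glucose makes the contrast much clearer.

If time is tight, start Wednesday's overnight in kanamycin from a PCR-clean colony and read the stain on Thursday morning. If both bands persist, restreak once more on kanamycin.

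Freeze the verified clone, give it its own plate from now on, and repeat anything important done since the shared streaking began.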